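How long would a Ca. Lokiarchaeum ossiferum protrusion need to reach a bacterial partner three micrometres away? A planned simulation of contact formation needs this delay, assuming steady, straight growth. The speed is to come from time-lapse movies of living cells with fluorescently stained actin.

Crossing a distance d at speed v takes t = d/v. Fluorescent tracking requires a visible protrusion, and in living L. ossiferum, original FastAct provides one while SiR-actin and FastAct_X hardly stain. Yet FastAct movies of this species yield speeds near v/2, for reasons still unresolved. The calculated delay becomes d/(v/2) = 2t, or roughly double the native value.

Reserve FastAct for locating actin. Film unstained, anoxic cells on uncoated glass by phase contrast, divide length gained by elapsed time, and give the simulation three micrometres divided by that speed.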